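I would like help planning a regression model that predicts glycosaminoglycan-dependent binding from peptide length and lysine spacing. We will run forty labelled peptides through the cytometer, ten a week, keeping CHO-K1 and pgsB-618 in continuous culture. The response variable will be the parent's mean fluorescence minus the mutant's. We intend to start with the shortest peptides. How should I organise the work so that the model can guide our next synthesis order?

Secure the response variable first. Deficient stocks can hold heparan sulfate-positive cells even shortly after thawing. In one pgsB-618 stock, such cells are known to take over within weeks, so yours needs checking.

Your response equals the true difference multiplied by (1 − f), where f is the share of mutant cells that bind like the parent. If f climbs during the month, your longer peptides will look less dependent on glycosaminoglycans, and the model will mistake culture age for chemistry.

1. Before starting, and at every passage you assay, stain both lines with an antibody against heparan sulfate. Give the cells an hour to recover from trypsin, and include a viability dye and a secondary-only sample.
2. Accept a session when the parent stains and the mutant histogram has no positive subpopulation.
3. Should the stock prove mixed, switch to a verified supply or isolate a negative subclone, freeze it early, and repeat the affected measurements.
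4. Spread peptide lengths randomly across the weeks.

Fit the model, and place the synthesis order, using only sessions that pass the stain.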